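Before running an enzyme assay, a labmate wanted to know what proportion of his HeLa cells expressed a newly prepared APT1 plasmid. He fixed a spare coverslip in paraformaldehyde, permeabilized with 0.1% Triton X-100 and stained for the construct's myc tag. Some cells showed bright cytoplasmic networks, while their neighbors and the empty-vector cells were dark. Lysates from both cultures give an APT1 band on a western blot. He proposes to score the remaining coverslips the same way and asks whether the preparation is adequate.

The preparation suits the question. Dark cells with a positive blot are a concern when an APT1 antibody is being used to find the endogenous protein. In that case, a masked epitope can defeat Triton staining, and denaturing retrieval with SDS and heat is worth trying. Here the stain is against myc. Untransfected cells have no tagged APT1, so they should be dark, and the bright cells show that the tag is accessible. Harsh treatment could detach cells and bias his count.

He should finish as planned:

1. Fix plasmid and empty-vector coverslips together, using 3% paraformaldehyde at 37°C for 20 minutes.
2. Rinse three times with PBS, quench with 50 mM ammonium chloride for 10 minutes, and repeat the rinses.
3. Treat with 0.1% Triton X-100 for 5 minutes, wash, and apply his usual BSA block.
4. Incubate with anti-myc and then secondary antibody under his existing conditions, with three washes following each.
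5. Counterstain nuclei, mount, and choose fields in the nuclear channel so that bright cells do not influence selection.
6. Set a threshold from the empty-vector sample, hold the exposure constant, and divide positive cells by total cells for each transfection.

He should report this as the fraction with detectable expression, since very weak expressers may fall below the threshold.

The networks are no reason to change course. Myc-tagged APT1 is expected to be mainly mitochondrial, and the familiar Golgi and surface pattern is associated with bulky fluorescent fusions. Laboratories do not all agree on the location, so he should check with a TOM20 co-stain before naming the compartment. If he later turns to endogenous APT1, that stain will need its own knockdown or knockout control.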